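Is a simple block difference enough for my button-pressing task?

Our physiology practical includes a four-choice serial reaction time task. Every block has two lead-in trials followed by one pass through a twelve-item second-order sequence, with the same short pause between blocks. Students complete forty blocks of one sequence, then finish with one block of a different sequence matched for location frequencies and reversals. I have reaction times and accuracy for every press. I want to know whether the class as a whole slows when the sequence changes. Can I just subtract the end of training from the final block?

Best answer: Yes, the ordinary block difference suits your design.

That score runs into trouble when the replacement sequence repeats many times. People begin adjusting their predictions within two or three repetitions, so a long transfer block blends the initial disruption with later, faster responses. If the original sequence then returns, readjustment can inflate a baseline that includes the return block. Such designs need scoring repetition by repetition.

Your students meet the new sequence once, at the very end. There are no later repetitions to dilute the cost, and your baseline comes entirely from before the change. Go ahead as you planned.

1. Drop the two lead-in trials from every block. In a second-order sequence, a target can only be predicted once the previous two are known.
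2. Remove incorrect responses, keeping a count of them for each block.
3. Take each student's median reaction time in the final block.
4. Take the same student's median over the last few training blocks. Choose these before looking at the differences. Blocks 38 to 40 would be reasonable, since much earlier blocks would include the slowness of unpractised responding.
5. Calculate cost = transfer median − training median for each student.
6. Report the class mean cost with a 95% confidence interval. A paired t-test on the two medians will do if the differences are roughly normal.
7. Compare error rates over the same blocks, to check that students did not simply trade speed for accuracy.

Each transfer median rests on twelve presses at most, so individual scores will be noisy. Averaging over the class helps with your question, but you would need to check reliability before ranking students. Describe the result as the slowing caused by changing the sequence, since it can include general disruption as well as sequence knowledge.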